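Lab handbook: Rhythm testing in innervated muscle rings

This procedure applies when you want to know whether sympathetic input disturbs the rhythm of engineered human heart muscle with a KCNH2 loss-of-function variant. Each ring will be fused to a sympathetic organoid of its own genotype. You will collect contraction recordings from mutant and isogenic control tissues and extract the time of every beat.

A quick isoprenaline test would wrongly pass these mutants as stable. They beat faster and evenly on that drug, yet turn irregular with nicotine under atropine.

1. Set calcium to give half-maximal force and record baselines, since each tissue needs its own reference.
2. Give both genotypes 30 µM nicotine under 100 nM atropine to stimulate the neurons. This is the step that exposes the phenotype.
3. Apply 1 µM isoprenaline separately, to see what beta-receptor stimulation alone does.
4. Compare the interbeat-interval standard deviation in the first 30 seconds with baseline and across genotypes. Check for extra beats, because rate also affects variability.
5. Repeat step 2 on neuron-free mutant rings. Some beat unevenly at rest, so only an increase over their own baseline suggests a direct drug effect.
6. Confirm that step 2 accelerates innervated controls and that propranolol reverses this, which verifies coupling. Around 30% will not respond.

Keep the neurons in the assay if only nicotine-treated innervated mutants turn irregular. Never record "no sympathetic triggering" from isoprenaline alone.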